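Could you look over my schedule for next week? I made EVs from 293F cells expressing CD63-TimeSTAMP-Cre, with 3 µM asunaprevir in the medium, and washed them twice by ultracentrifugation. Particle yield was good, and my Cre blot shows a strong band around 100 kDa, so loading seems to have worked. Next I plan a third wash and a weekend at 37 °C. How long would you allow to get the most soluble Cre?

I would spend that time making a fresh batch with no asunaprevir. Your band is Cre still attached to CD63, and another wash and a warm weekend are unlikely to release it. Nobody has established why, but cleavage does not noticeably advance in purified EVs, even those never exposed to inhibitor.

Transfect on Monday in plain medium, harvest on Wednesday, and use or freeze the EVs once purified. You should still get loading, as the linker apparently cuts slowly enough for some Cre to ride in on its anchor. Include a flask expressing Cre alone as a control.

On Thursday, blot the lysates and equal numbers of particles, using your existing batch as the uncleaved reference. Pick the preparation with the strongest 38 kDa signal per particle. The supporting evidence is narrow, so warm one small aliquot for 24 hours at 37 °C and compare free/(free + fusion) with its starting value.

If you need more soluble Cre, swap the linker for the Synechocystis DnaB mini-intein with C1A and S155D.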